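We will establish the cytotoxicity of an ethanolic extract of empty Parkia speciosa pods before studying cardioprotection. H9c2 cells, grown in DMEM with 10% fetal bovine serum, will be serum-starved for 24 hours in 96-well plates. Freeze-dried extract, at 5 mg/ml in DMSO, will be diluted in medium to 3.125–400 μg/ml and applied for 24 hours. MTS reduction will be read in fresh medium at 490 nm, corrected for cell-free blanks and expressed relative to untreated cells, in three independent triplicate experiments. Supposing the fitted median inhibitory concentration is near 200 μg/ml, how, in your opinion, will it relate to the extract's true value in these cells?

The stock is only 5 mg/ml, so 200 μg/ml is a 25-fold dilution containing 4% DMSO, and the top dose contains 8%. Cultured cells generally tolerate roughly 0.1–0.5%, whereas 4% for 24 hours can substantially reduce viability by itself, particularly after serum starvation. Solvent rises in step with extract, and neither untreated cells nor cell-free blanks correct for it. The design needs a much stronger stock, if solubility permits, with DMSO held constant at 0.5% or less and a matched vehicle control.

The fitted value will probably overstate the extract's toxicity. Its true median inhibitory concentration is likely to be above 200 μg/ml, possibly far above, and cannot be recovered from these data.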